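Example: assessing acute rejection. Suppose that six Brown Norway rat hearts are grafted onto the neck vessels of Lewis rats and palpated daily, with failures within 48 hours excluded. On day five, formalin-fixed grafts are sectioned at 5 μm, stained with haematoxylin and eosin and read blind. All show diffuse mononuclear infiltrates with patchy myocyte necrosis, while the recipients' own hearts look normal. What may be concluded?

A heart grafted into the neck is perfused through its coronary arteries and keeps beating, although it does not support the recipient's circulation. Brown Norway and Lewis rats differ across the major histocompatibility complex, so without immunosuppression the recipient's T cells respond strongly to the graft. Lymphocytes and macrophages accumulate over several days and kill myocytes, and beating usually stops after roughly a week. Haematoxylin and eosin staining reveals both features used to diagnose cellular rejection, namely mononuclear infiltration and associated myocyte damage.

Could the operation itself have produced this picture? The recipients' own hearts cannot settle that, because they were never removed or reperfused. However, injury from the short ischaemia of a routine transplant is usually mild and peaks in the first day or two, with oedema and neutrophils. By day five, it typically leaves limited healing foci and inflammation near the surface and suture lines. To mimic these findings, it would have to fill the myocardium with mononuclear cells in all six grafts, even though early technical failures were excluded. That is implausible, whereas the cell type, distribution and timing all fit rejection in this strain pair. Lewis-to-Lewis grafts would measure the small surgical contribution, but the diagnosis does not depend on them.

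The grafts therefore show acute cellular rejection, established by day five. Myocyte necrosis accompanying a diffuse infiltrate places it beyond mild rejection, in the moderate to severe range, with the exact grade depending on the extent of damage and any haemorrhage or vasculitis. Blind reading and agreement across all six animals support the finding, and the normal native hearts show that the process is directed at the graft and is not a general myocarditis.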